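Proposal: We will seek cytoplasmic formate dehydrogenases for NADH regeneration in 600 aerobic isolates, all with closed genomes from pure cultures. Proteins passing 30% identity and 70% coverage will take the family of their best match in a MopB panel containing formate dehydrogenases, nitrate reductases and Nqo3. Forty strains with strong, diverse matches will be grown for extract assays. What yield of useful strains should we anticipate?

Review: Contaminating contigs are the usual concern in genome mining, but closed genomes from pure cultures put that to rest. I am more concerned that strains will be chosen on a score for the entire protein, when the chemistry requires one particular side chain. A homolog can abandon its cofactor and preserve nearly everything else that the score rewards. A strong match therefore cannot certify an active site.

The Nqo3/NuoG subunit of complex I has both the fold and the iron-sulfur domains of the enzyme you want, without the metal ligand. Many of your aerobes will encode it, and listing Nqo3 in the panel does not stop it from being assigned to formate dehydrogenase. Expect the candidate list to overstate the supply of enzymes. Some of the forty cultures could be spent on strains selected for a respiratory subunit, with their negative assays blamed on growth conditions. The proportion has to be measured in your own sequences.

Please make a ligand check on every hit a condition of selection. Translate full genes from the nucleotide sequences, preserving selenocysteine, which annotation software often reads as a stop. Align them with characterized enzymes and NuoG, and identify the metal-binding position from a known structure. Advance only those with cysteine or selenocysteine there. Confirm the calls with a tree and the adjacent genes: complex I neighbors indicate NuoG, whereas formate dehydrogenase partners support the enzyme. The ligand does not guarantee activity, so keep the assays, and draw your forty strains from those that pass.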